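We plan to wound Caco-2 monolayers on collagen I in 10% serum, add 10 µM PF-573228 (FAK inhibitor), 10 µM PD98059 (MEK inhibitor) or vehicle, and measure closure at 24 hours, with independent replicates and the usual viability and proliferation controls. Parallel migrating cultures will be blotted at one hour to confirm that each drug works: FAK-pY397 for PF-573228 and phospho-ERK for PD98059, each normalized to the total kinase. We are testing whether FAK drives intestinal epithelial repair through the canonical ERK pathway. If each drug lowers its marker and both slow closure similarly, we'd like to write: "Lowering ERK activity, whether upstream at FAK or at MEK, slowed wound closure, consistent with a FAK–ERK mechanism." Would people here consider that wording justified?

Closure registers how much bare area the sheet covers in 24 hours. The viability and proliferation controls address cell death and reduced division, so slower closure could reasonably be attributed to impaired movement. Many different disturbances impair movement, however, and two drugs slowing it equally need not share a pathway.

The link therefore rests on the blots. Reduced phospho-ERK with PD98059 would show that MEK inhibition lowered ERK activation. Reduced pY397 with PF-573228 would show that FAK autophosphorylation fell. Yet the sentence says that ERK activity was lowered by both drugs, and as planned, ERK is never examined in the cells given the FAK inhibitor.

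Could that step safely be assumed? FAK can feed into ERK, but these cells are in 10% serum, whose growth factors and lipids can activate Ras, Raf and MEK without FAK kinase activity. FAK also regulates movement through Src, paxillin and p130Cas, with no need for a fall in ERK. ERK is also restrained by negative feedback, and an inhibitor can weaken those restraints while serum continues to drive the pathway. The open question is therefore which way ERK moves under each drug during the 24 hours of closure. It could fall, hold steady or rise.

The wiring cannot decide among these, and the answer rests only on limited experimental evidence. In Caco-2, this dose of PF-573228 tends to raise phospho-ERK within an hour and leave it approaching double the control level a day later, even as pY397 and closure fall. PD98059 can suppress it early and then allow a rebound above baseline. Lost feedback is only a suggested cause, and other laboratories see decreases or no change after FAK inhibition in other lines, so the direction needs checking locally.

The wording is not justified, since every planned result could appear while the FAK inhibitor was activating ERK. Blot phospho-ERK and pY397, with their totals, under both drugs at one and 24 hours against time-matched vehicle, and test for change in either direction. Unless ERK is lowered in both arms, report that each inhibitor slowed closure and describe the ERK responses separately, including any increase.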